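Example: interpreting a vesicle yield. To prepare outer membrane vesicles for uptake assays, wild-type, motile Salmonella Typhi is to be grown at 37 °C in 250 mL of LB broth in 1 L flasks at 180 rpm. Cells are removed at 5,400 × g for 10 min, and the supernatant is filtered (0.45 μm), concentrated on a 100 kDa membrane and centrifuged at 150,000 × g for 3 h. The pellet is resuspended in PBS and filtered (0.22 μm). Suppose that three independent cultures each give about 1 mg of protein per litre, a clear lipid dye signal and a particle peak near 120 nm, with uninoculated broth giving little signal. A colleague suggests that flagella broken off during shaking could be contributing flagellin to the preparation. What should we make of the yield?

I start with what each measurement sees. The protein assay counts any protein, the dye reports lipid, and the particle peak reflects objects that scatter enough light to be detected. Together they support the presence of vesicles, but they don't tell me how much of the protein belongs to them. Uninoculated broth cannot control for something the bacteria shed.

Would flagella survive this purification? Motile Salmonella sheds and breaks filaments in shaken culture. Fragments will stay suspended at 5,400 × g, and at about 20 nm wide, many can pass both filters. They are retained at 100 kDa and pellet at 150,000 × g, so they follow the vesicles throughout.

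Is there enough to matter? A few filaments several micrometres long amount to roughly a few femtograms per cell. At around 10¹² cells per litre, that is several milligrams of flagellin, so recovering only a tenth would account for much of the measured yield. A preparation dominated by flagellin could still give the lipid signal and the 120 nm peak, and would do so reproducibly.

I would therefore report 1 mg per litre as crude pellet protein, which probably overstates vesicle protein substantially. The colleague's concern is well founded, though the fraction needs measuring. I would look for a flagellin band near 50 to 55 kDa by SDS-PAGE and for filaments by negative-stain electron microscopy, then use a density gradient or a fliC deletion strain. Otherwise, protein-based dosing will be misleading, and TLR5 stimulation could confound the uptake assays.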